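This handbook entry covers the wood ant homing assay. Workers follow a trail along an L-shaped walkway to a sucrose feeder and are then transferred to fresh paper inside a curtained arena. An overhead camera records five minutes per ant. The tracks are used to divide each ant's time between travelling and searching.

1. Keep the track beyond the first sharp turn, because ants may switch to the walkway's next leg without scent or landmarks.
2. Rayleigh-test the post-turn headings (Z = nr², for n ants with mean resultant length r), because search should scatter them.
3. Score clustered headings as retracing if their mean's 95% confidence interval singles out the next leg's inbound bearing. Ignore short runs, because switches can come 40–80% of the way to the corner.
4. Repeat for later segments before assigning search, since switching cannot be assumed in wood ants.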